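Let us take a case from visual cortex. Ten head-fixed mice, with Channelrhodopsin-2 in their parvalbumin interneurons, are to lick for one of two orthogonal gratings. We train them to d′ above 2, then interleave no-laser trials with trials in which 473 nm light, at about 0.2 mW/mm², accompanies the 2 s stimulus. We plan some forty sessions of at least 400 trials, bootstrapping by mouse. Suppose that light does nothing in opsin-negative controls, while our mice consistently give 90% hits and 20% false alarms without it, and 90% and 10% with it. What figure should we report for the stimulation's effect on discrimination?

We want a measure that separates the ability to tell the gratings apart from the willingness to lick, so we convert each rate to a z score and take d′ = z(hits) − z(false alarms). Without light, this is 1.28 − (−0.84), or 2.12. With light, it is 1.28 − (−1.28), or 2.56.

Since the hit rate has not moved, we might wonder whether these well-trained mice are at a ceiling that hides part of the improvement. That would matter if hits were close to 100%, where there is little room to rise and z scores become unstable. At 90%, however, the mice still miss one target in ten, and with thousands of trials we could readily resolve a rise of a few percentage points. We can use the rates as they stand.

The unchanged hit rate also helps us interpret the fall in false alarms. If the light merely made the mice more reluctant to lick, then, under the usual equal-variance model, a shift large enough to cut false alarms from 20% to 10% would also bring hits down to about 80%. Hits stay at 90%, so sensitivity has improved. The criterion, which is minus half the sum of the two z scores, moves from −0.22 to zero, meaning that a slight bias toward licking disappears as well.

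Interleaving gives both conditions the same drifts in thirst and attention, and the opsin-negative controls rule out an effect of the light alone. We calculate the paired difference for each animal and bootstrap across the ten mice for a confidence interval.

We should report that stimulation improves discrimination by about 0.44 in d′, from 2.12 to 2.56, an increase of roughly 21%.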